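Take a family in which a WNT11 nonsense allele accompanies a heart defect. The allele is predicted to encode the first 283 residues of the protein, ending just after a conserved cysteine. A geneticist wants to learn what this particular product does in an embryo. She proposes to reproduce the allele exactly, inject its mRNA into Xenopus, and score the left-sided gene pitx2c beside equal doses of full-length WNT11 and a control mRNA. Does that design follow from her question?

A quick redesign to make this protein a stronger inhibitor would produce an answer about a molecule the family does not carry. The reasoning takes three steps.

First, an injected embryo's phenotype depends on how much protein accumulates and on what each molecule does. Changing the end of a protein can alter either quantity, so the result belongs to the exact sequence injected.

Second, this becomes a problem when a truncation is a tool for asking whether a Wnt is needed. A feeble tool leaves signaling intact and makes the gene look dispensable. In Xenopus mRNA experiments, human WNT11 inhibits weakly at 283 residues and more strongly at 271, although the equivalent shortening weakens frog Wnt11b. Someone building a tool therefore has an endpoint to choose.

Third, the geneticist's endpoint is fixed by the allele. Weak activity would be a finding about the very product she wants to understand, whichever quantity accounted for it. Her controls already show what normal development and excess signaling look like. She should build the exact variant and run the experiment as proposed.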